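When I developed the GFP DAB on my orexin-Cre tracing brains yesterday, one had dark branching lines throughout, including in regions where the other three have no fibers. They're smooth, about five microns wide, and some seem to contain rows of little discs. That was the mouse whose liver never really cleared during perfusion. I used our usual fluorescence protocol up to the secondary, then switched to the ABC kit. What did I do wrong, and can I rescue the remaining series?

Those are blood vessels, and the discs are red cells left by the poor perfusion. Their hemoglobin has peroxidase activity that develops DAB, and your fluorescence protocol presumably lacked a peroxide quench.

The remaining series should be fine. Before blocking, incubate in 0.3% hydrogen peroxide in PBS for 30 minutes, then wash three times. Use fresh peroxide and roomy wells, since bloody sections bubble.

Test one quenched section in DAB substrate alone, beside an unquenched one. If vessels still darken, try 1 to 3% peroxide with 10% methanol for 15 minutes. Failing that, use a far-red fluorescent secondary, where red cells interfere less.

Quench the other three brains' remaining series identically, and exclude yesterday's affected sections from automated thresholding, which would count vessels as fibers.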